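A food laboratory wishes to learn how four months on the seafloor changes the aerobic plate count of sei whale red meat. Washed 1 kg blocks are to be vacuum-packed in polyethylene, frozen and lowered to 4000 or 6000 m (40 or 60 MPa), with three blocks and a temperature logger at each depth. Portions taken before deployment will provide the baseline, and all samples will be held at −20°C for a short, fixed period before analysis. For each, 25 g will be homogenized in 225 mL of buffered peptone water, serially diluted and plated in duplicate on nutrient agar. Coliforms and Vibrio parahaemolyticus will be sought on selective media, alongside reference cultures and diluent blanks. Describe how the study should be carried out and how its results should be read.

Let's imagine that our blanks, reference cultures and loggers all look fine, yet our conclusion is wrong. Working backwards, what could we have missed?

Vacuum packing could favour anaerobes that never appear on our plates. That is plausible, although cold and pressure will restrain many. But we are asking how the aerobic count changes, and even abundant strict anaerobes wouldn't make that measurement wrong. They would mislead us only if we claimed the meat was safe.

What about freezing after retrieval? Healthy reference cultures won't reveal losses among stressed cells. The short, fixed hold makes samples reasonably comparable, but deployed meat thaws and refreezes, so we should be cautious about a fall of a few tenths of a log. Freezing alone is unlikely to explain a fall of several logs.

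So we can proceed as planned. We take a baseline from each block, check seals and temperature records on retrieval, and sample the same proportion of surface and interior each time. Our homogenate is the tenfold dilution, so plating 1 mL gives a detection limit of about 10 CFU/g. We use one stated incubation temperature and time, average the duplicates, and calculate each block's log change. A fall means fewer recoverable aerobes under those conditions, and a rise means net growth. We report coliforms and V. parahaemolyticus separately, confirming suspect colonies and giving detection limits for negatives. The results describe seafloor storage as a whole, including cold, packaging and pressure, without certifying the meat for eating.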